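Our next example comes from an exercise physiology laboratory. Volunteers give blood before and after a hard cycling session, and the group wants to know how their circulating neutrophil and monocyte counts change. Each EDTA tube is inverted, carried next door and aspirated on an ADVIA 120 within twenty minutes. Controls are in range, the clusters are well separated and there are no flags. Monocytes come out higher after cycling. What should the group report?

You may remember that this analyser can mistake neutrophils for monocytes. That happens after dextran sedimentation or density separation, when neutrophils have released some of the myeloperoxidase used to identify them. But look at what went into the machine here. It was fresh whole blood, straight from the collection tube, with no isolation step to provoke that release.

So use the automated differential as usual. Multiply the total leukocyte count by each cell fraction, subtract each volunteer's starting value from the later one, and report the changes, including the rise in monocytes.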